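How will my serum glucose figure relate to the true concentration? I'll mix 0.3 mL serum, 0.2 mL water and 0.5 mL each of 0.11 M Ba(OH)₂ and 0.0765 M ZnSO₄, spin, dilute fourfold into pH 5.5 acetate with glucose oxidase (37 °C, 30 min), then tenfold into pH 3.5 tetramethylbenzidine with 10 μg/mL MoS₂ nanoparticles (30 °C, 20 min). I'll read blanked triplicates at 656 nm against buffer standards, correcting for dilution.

I'll start with the dilutions: fivefold at precipitation, then fourfold and tenfold, making 200-fold overall. Serum at 5 mM gives 250 μM glucose in the enzyme step and the equivalent of 25 μM at development. Glucose stays in solution during precipitation, and the solids occupy too little volume to concentrate it much.

My first concern is whether serum behaves like the buffer standards. Untreated, it would deliver roughly 350 μg/mL protein to only 10 μg/mL nanoparticles, enough to coat them and suppress the colour. The barium and zinc step addresses this by carrying protein down with zinc hydroxide and barium sulfate. It also removes much of the reducing material that could bleach the dye. Any surviving ascorbate, at roughly 1% of the glucose concentration, would matter little.

I do notice that the precipitants are unbalanced. There are 110 μmol of hydroxide, and the zinc consumes about 77, leaving a nominal 22 mM excess before serum bicarbonate and protein take their share. Glucose degrades only slowly in such alkali at room temperature, so a prompt spin should lose little. After fourfold dilution, less than 6 mM base remains, which would move 0.1 M acetate only to about pH 5.8, well within the enzyme's range. The less certain effect is that excess alkali can leave some protein dissolved, which would bias the result low. With abundant precipitate and another fortyfold dilution to follow, I expect a modest effect at most, and recovery of a glucose spike would reveal it.

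I therefore expect the corrected figure to be close to the true serum concentration, with any residual bias slightly downward. I would transfer the clear supernatant promptly into acetate of at least 0.1 M, then multiply by 200 if the standards are expressed as final cuvette concentrations, or by 20 if expressed at the enzyme step.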